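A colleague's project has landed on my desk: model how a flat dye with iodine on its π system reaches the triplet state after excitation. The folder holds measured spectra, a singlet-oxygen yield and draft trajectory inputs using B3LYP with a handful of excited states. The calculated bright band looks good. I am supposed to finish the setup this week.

That bright band only tells me that one ππ* energy is right. If the whole handful is ππ*, I have spin–orbit couplings of a few cm⁻¹ and have omitted the ones worth hundreds. Those involve promotion from iodine's lone pair into π*, well above the absorbing state.

I could just raise the state count, but B3LYP has too little exact exchange for such charge transfer. An error exceeding 1 eV would bring these nπ* states much too close, and mixing grows with the inverse square of the gap. Both the count and the functional need attention.

My first job is an ADC(2) reference reaching the nπ* and C–I σ* states in both spin manifolds, starting from about twenty roots in total. I will compare functionals against it orbital by orbital, including some near 50% exact exchange, and drop those that put these states far too low. A worse bright band is a price I can pay.

Then I will widen the dynamics to cover the strong partners, and check that the agreement survives excited-state relaxation and out-of-plane bending.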